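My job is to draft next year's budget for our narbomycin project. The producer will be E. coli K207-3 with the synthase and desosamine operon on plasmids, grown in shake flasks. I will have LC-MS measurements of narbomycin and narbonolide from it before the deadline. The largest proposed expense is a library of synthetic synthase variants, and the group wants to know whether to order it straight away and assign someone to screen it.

The purchase rests on the synthase being our best opportunity, and measurements of the producer alone cannot establish that. If I see only narbomycin, I will be tempted to say the sugar side is finished. Yet installing the desosamine operon can cut molar output by a factor of about thirty while leaving no detectable narbonolide. I could fund a year of screening and overlook a much more direct gain.

So the first budget item is a small comparison. I will have the synthase strain grown with the sugar plasmid and with an empty vector, using the same antibiotics. We need a standard for each compound, a check of extraction recovery, and cell densities at harvest. For each strain I will add narbomycin and narbonolide in micromoles per litre, then divide the producer's sum by the control's.

If that ratio is far below one, host engineering gets the first money, whatever the conversion. We will inactivate rmlC, wecD, wecE, vioA and vioB, whose pathways use the same TDP-sugar precursor as desosamine. In this system that increases titre more than tenfold, to roughly a third of the control's molar output, so I should not promise full recovery. We will grow the edited strain beside its parent and keep it if absolute narbomycin titre is higher.

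Nobody knows why the operon depresses output, and our ratio will not tell us, but the spending decision does not require a mechanism. I will not fund a lower-copy operon as a cheaper fix, since that lowers titre.

If the ratio is near one and both strains produce well, complete conversion justifies the library, while leftover narbonolide directs the money to sugar supply and transfer. If both produce almost nothing, or the control makes the wrong ring, we pay for synthase repair and compare again.

I will request the control cultures and standards now, reserve funds for the five deletions, and hold the library order until I have the ratio.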